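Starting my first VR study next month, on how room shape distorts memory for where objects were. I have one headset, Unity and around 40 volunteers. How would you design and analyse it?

I'd run a within-participant study comparing a square room with a trapezoid of equal floor area. People see an object, it disappears, and they replace it from a different starting point. With 40 volunteers, you have about 80% power for a paired effect of 0.45 standard deviations, so keep to one main comparison. Use four or five as pilots, which costs little power.

- Match wall textures, lighting and height, and provide one distant orientation cue, since a bare square is rotationally ambiguous.
- Use real walking if you have about 4 by 4 metres clear. Otherwise, use teleporting and controller pointing, as joystick movement causes more sickness.
- Show each object for five seconds, then blank the scene for about eight. Vary the response starting point so people can't simply reuse their view.
- Test 16 locations twice per room, covering corners, walls and centre, with shared coordinates where possible. Counterbalance room order and give feedback only during practice.
- Include a few trials with the target visible to measure pointing error, which grows with distance.
- Book hour-long slots, with about 30 minutes in the headset and a break halfway.

Save target, response, starting position and head pose after every trial. The Unity Experiment Framework handles much of this. Check floor height and tracking alignment each session, and run your whole analysis on the pilot files before recruiting further.

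For the analysis, plot mean error arrows at each location first, because absolute error mixes bias with imprecision. Preregister one signed measure, such as displacement along the trapezoid's long axis, and fit a mixed model with room shape, target position and their interaction, plus participant intercepts and slopes. The interaction tests for compression or stretching. Analyse scatter separately, and count rotated or mirrored responses separately too.

If your real question is whether memories are anchored to walls, have people learn in one room and respond in a stretched version, with unchanged rooms as controls. That separates fixed-distance from proportional coding more directly.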